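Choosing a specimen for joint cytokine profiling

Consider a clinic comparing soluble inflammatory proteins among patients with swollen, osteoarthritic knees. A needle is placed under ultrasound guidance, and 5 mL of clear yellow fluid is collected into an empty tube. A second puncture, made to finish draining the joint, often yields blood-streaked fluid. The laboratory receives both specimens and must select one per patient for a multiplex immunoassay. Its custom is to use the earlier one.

The custom is sound. A later, bloodier pass can be preferable in lymph node sampling without suction, where mere microliters are rinsed into buffer and poor recovery leaves proteins undetectable. Five milliliters of neat joint fluid presents no such difficulty, and added blood would only distort its composition.

Select the earlier specimen, centrifuge it promptly, and store aliquots of supernatant at −80°C. If viscosity requires hyaluronidase, treat every specimen alike. Assay at a dilution validated for synovial fluid, and record any visible blood.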